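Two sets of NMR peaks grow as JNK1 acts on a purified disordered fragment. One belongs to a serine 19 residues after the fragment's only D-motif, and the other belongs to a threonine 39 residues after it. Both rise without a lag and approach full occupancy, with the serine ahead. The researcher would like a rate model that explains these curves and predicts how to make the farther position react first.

The nearer site is also the serine, so distance and sequence are confounded. Independent modification gives dp/dt = k(1 − p), hence p = 1 − exp(−kt). Approximate k as tethering × acceptor × flank factors. Tethering is weak upstream but nearly constant about 13 to 43 residues downstream, so it cancels from this rate ratio, and respacing achieves little. Matching flanks cancels another factor, leaving serine's advantage. Exchanging the acceptors should then reverse the order. Other labs' results are mixed and this may not hold universally, so test the prediction by refitting the exchanged construct.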